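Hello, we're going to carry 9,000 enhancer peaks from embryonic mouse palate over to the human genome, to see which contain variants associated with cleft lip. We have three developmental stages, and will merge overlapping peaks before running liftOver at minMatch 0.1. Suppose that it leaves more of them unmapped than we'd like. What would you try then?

Before giving up on those peaks, notice that only one method would have looked for them. Methods that search huge spaces take shortcuts, and each set of shortcuts has its own blind spots. In your case, some enhancers with human orthologues are simply missing from the chains, whatever threshold you choose. Any variants inside them would go unexamined.

Try Ensembl's mammalian EPO alignment, which is built independently of those chains. Match the assemblies, and accept a peak if at least one base aligns to a human base. Keep your liftOver placements too: even if EPO maps no more peaks overall, it recovers different ones. Verify flanking gene order before following up a variant in a rescued region, and reserve "non-alignable" for peaks that neither source places.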